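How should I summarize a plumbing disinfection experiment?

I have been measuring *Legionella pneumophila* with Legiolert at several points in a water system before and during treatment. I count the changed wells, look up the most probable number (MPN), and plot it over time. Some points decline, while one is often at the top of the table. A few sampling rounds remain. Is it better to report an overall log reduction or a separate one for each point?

Best answer: Report by point, but first check that each curve represents *L. pneumophila*. Browning and turbidity can come from other species. When one of them occupies an outlet, it can produce a convincing record of treatment resistance, although trays from elsewhere in the system are perfectly accurate. Good controls and consistent dilutions say nothing about which species grew.

The essential change is to identify the growth in some wells from every tray before throwing it away.

Start by taking around a liter at each point. Concentrate what the tray does not need, and use it for direct qPCR and BCYE agar plates.

After reading each tray, draw positive wells by lot from both size classes and test them with species-specific PCR, using BSL-2 containment. Decide how many from the expression 0.05^(1/n), the one-sided 95% lower bound on the fraction that are real when all n pass. Passing five out of five establishes only 55%, while ten out of ten establishes 74%.

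If they all pass, give the MPN and state n. If they don't, either test every remaining positive and return to the table with just the confirmed large and small wells, or describe that sample as unquantifiable. Resist multiplying the original MPN by the pass rate. The table is nonlinear, and its top value only means "at least this much."

Streak the wells that failed onto BCYE, test the resulting colonies again, and send recurring nontarget isolates for 16S rRNA gene sequencing. Then line up your methods point by point. Suspect interference where trays saturate, plates yield no *L. pneumophila*, and qPCR detects it only now and then. Remember that qPCR also sees dead and nonculturable cells.

Calculate reductions only from confirmed data. Readings from discarded trays stay presumptive, so resample, and say so if you lack a confirmed baseline. Even an outlet with many false wells may still contain the pathogen. You might eventually confirm less often at a point that passes consistently under stable conditions.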